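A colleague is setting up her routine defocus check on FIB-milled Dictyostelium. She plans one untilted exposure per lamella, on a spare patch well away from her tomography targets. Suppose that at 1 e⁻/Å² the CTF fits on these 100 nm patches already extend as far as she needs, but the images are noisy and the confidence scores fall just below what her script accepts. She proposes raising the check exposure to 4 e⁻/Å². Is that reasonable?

Yes. Extra dose disappoints when the aim is to extend a poor CTF fit on an untilted lamella image, because local thickness limits that resolution. Her patches are thin and already fit far enough. All she lacks is signal-to-noise and confidence, and both improve on these lamellae as the dose rises from about 1 to 9 e⁻/Å². The exposure also lands on spare material, so it takes nothing from the dose budget of her tilt series. She should set the check to 4 e⁻/Å² and carry on.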